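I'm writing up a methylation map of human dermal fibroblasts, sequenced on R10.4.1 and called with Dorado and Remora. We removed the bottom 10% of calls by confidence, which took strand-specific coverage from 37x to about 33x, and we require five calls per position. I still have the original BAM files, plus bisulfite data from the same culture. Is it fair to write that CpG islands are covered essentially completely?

Your five-call minimum comes after a confidence filter, and that combination can remove about 10% of island positions even at your depth. The caller probably finds some sites ambiguous in almost every read, which a healthy 33x average conceals. The size of the loss is not well established across model versions, so measure yours.

Return to the BAMs and, with your existing genome-wide threshold, extract calls before filtering (N) and after (V) for each position and strand. Report count(N ≥ 5 and V < 5) divided by all island positions, alongside the fraction with N < 5. Do likewise across GC content and for CpG-rich and CpG-poor promoters. Those numbers should replace "essentially completely."

Next, look up bisulfite values for three groups: lost positions, survivors that lost over 10% of their calls, and other survivors. Comparing only positions called by both methods would hide the gap. If the lost group is disproportionately unmethylated, as seems likely, warn that your island averages run high. Finally, rerun your summaries without the second group, which can be less reliable.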